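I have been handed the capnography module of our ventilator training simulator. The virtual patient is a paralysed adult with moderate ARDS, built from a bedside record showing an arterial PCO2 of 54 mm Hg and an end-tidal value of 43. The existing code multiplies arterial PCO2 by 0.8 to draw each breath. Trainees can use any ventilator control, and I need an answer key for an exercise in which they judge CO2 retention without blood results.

First I must treat one breath separately: the 4-second exhalation immediately after a 10-second end-inspiratory hold. That is the reading my key should reward. It should finish around 55–56 mm Hg, slightly above arterial, with a standard deviation of about 3 across simulated patients. Keeping the 0.8 multiplier would treat the gap as permanent dead-space dilution and leave that breath far too low. Mixing, reopening and slow emptying probably explain why the gap closes. The evidence is slim, so I'll check against paired bedside readings and exclude severe ARDS.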